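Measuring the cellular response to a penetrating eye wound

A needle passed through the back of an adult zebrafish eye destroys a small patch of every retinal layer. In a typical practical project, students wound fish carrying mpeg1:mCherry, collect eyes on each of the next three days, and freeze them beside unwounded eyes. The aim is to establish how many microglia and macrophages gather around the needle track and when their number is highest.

A quick tally of red cells risks making the response look too small and placing its peak on the wrong day. The reporter marks essentially all leukocytes in healthy retina, yet many cells resembling macrophages lack it 24–72 hours after a destructive lesion. Healthy eyes therefore give false reassurance. The remedy is to let L-plastin staining decide which cells are counted.

1. Cut 5 µm cryosections through the wound, and save the adjacent ones.
2. Block for 30 minutes in 20% goat serum. Incubate overnight in titrated rabbit anti-zebrafish L-plastin, apply a green or far-red secondary for one hour, and add DAPI. Remember that photoreceptors can autofluoresce in red.
3. Choose three or four non-adjacent sections per fish. Outline a consistent stretch around the track, including the outer layers because the needle damages them too.
4. Score each intact nucleus enclosed by L-plastin-positive cytoplasm, with or without mCherry. Omit engulfed pyknotic nuclei.
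5. Calculate cells per 100 µm as 100 × count / length in µm along the base of the outer nuclear layer. Swelling makes area an unreliable denominator.
6. For each day, calculate the reporter-negative fraction as 1 − (double-positive cells / L-plastin-positive cells). This fraction does not identify recruited cells.
7. Check identity on the saved sections from every day. Mpx staining reveals neutrophils. With H&E, macrophages show irregular outlines, vacuoles and ingested debris, while neutrophils show banded or segmented nuclei. Ramified microglia are hard to see.

Where neutrophils are rare and macrophage morphology dominates, the count approximates microglia plus macrophages. Elsewhere, subtract the neutrophil density or call the result total leukocytes. These checks do not establish lineage or exclude lymphocytes.

The evidence for the reporter gap is thin and comes from a chemical lesion. Step 6 shows how far it applies to a needle wound.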